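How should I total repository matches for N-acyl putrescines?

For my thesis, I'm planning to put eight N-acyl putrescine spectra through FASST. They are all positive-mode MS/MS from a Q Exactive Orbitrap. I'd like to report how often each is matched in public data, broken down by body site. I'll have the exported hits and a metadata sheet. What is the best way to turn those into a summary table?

Rescore every hit against the raw spectra before you total anything. In FASST searches of acyl amides with your instrument type and polarity, only a minority of hits keep a cosine above 0.7, so summarizing the export directly gives much bigger numbers.

The GNPS spectrum resolver will return the raw cosine if you give it the universal spectrum identifiers of the query and the hit. Mirror your search settings, for which 0.02 Da on precursors and fragments is workable. Require a raw score greater than 0.7 plus at least three matching ions, and don't lump retrieval errors in with low scores. Then bring in your metadata sheet.

Check what proportion survives for each of the eight queries and each body site, rather than applying a blanket correction. Bear in mind that this isn't known to make identifications more accurate. Survivors are still putative, so verify any that your thesis depends on with standards.

Give your table a before column and an after column, mention any conclusion that differs, and quote the after column in your text.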